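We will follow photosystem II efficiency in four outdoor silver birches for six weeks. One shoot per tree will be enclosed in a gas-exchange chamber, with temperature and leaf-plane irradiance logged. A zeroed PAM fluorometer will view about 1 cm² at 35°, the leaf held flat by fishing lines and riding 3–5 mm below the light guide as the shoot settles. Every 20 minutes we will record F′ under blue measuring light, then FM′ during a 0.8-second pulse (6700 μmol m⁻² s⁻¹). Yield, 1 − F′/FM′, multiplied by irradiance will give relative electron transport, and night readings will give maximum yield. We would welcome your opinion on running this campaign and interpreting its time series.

The leaf's 3–5 mm working distance stands out, because settling across that range will noticeably change the raw fluorescence. However, F′ and FM′ are recorded within about a second, so both are scaled by the same factor, which cancels in 1 − F′/FM′. Readings of 400 and 1000 give a yield of 0.60, as do 200 and 500. To bias yield, the leaf would have to move during the measurement or recede until the pulse stopped saturating. The fishing lines and strong pulse make both unlikely.

Run the campaign as planned. Read daytime yield and relative electron transport against irradiance and temperature, and treat night yields persistently below roughly 0.80 as suggesting sustained quenching or photoinhibition.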